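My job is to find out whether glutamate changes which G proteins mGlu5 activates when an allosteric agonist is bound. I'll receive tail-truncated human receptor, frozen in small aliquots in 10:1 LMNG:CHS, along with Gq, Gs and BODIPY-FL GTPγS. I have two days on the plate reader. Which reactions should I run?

I'm asking about partner choice with most of the protein's usual company gone. Whatever relied on that company will look feeble. I remember that a shortened enzyme can be dead when purified without its partner and mixed later, yet active when made alongside it, probably through protection from aggregation.

My receptor lacks its membrane. In this detergent, the two ligands together leave Gq active and Gs silent, though Gs responds in bicelles. The mechanism isn't established, but I could easily mistake that detergent-dependent gap for ligand-directed selectivity.

I therefore need lipid before interpreting any absence. Day one is detergent, and day two is the same batch in 12% DMPC:CHAPSO bicelles, 2.8:1. Each day I'll test both G proteins with no ligand, either ligand and both, for ten minutes at 15 °C, against that environment's own baseline.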